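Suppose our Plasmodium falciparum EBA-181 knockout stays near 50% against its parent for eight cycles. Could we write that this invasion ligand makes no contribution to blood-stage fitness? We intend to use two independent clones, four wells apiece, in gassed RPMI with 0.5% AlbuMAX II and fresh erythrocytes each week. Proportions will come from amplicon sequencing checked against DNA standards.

Your sentence covers the blood stage as a whole, whereas your design varies clones and wells within one culture recipe. A negative result is especially hard to export from such a design, because an organism may manage without a gene in some circumstances and need it badly in others. A flat line looks the same whether the gene never matters or simply doesn't matter there.

The circumstance I would question is the AlbuMAX. Disrupting a related ligand, EBA-140, can carry a barely detectable penalty with that supplement and one roughly nine times as large with human serum. The evidence is narrow, the explanation is unknown, and EBA-181 may behave differently. But if it is similar, both your clones would give the same falsely reassuring answer. All you could write is "no detectable cost in AlbuMAX medium".

To say more, allow for a ligand's cost changing with the supplement by running a simultaneous competition in 10% non-immune, blood-group-compatible human serum. Use the same base and red cells, and ideally add a 50:50 blend of the two media. Give every line two cycles on its own in each medium before mixing.

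For each well, regress ln[p/(1−p)] on cycle number, where p is the knockout fraction. The cost is the negative of the slope. Test the cycle-by-medium interaction, and if every arm stays flat, report no detectable cost in those named media.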